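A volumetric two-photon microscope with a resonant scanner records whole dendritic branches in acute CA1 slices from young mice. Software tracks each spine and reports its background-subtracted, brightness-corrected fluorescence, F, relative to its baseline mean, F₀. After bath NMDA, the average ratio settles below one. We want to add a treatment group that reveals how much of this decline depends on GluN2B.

Cytosolic fluorescence scales with volume, so shrinkage is S = 1 − F/F₀. Agonist binding produces two outputs, ion current and signaling through the GluN2B tail, and S arises from the second. Ro 25-6981 reduces current allosterically while permitting binding, so S persists even at half the current. A valid test must therefore compete for the glutamate site. Apply 2 µM conantokin-G for 40 minutes before recording and throughout. Using animal means at 50–60 minutes, the fraction prevented is 1 − S(peptide)/S(vehicle). Confirm the attribution genetically, since the peptide's selectivity remains incompletely defined.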